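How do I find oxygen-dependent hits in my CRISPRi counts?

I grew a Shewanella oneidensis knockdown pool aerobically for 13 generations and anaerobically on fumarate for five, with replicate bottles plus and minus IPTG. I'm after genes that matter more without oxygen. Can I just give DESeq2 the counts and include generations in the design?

**Best answer:** Counts like yours arise as impaired strains fall behind, but repression takes time and depletion can flatten out. A linear generations term can mistake that curvature for oxygen dependence.

Unless aerobic versus anaerobic log2 fold changes track a line of slope 13/5, compute doublings: generations + log2((induced + 0.5)/baseline). Use counts per million, with each condition's uninduced mean as baseline. Run cyclic LOESS on all induced bottles together. Back-transform with baseline × 2^(corrected doublings − generations), rescale to original depth, round, and then test interactions. Verify hits individually, since this can also remove real global shifts.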